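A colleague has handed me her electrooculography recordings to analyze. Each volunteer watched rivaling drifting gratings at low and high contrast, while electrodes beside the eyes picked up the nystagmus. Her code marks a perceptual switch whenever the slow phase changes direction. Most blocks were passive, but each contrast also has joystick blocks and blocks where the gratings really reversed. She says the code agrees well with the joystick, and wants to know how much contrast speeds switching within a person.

Each mark in these files comes either from a real switch that the code caught or from something like a blink that fooled it. Catches grow with the true rate, while false marks plausibly arrive at a steady pace. That gives M = hT + f, for measured rate M, true rate T, hit fraction h and false rate f. Anything below f/(1 − h) reads high, and anything above reads low. So her contrast effect is probably understated, however good the correlation. Using people as their own controls cancels a shared f, but the difference is still multiplied by h.

First I need reference counts from slow and fast volunteers at both contrasts. I'll accept only moves between opposite exclusive percepts, dated to the middle of any mixed interval.

Then I'll draw code rate against joystick rate with the equality line, taking slope as h and intercept as f. Everything rests on that slope, and joystick errors could depress it, so I'll repeat the fit on the real reversals. Pairing events in a 1.5-second window around the typical lag, less chance pairings, should give similar values.

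I'm tempted to blame her smoothing, but uniform misses would compress rates too. I'll look at miss probability against switch spacing before changing it.

Low contrast might weaken the nystagmus, so I must compare h, f, blinks and unusable signal between conditions. Unequal errors could even inflate the effect, and would require a separate T = (M − f)/h for each contrast. With equal errors, the increase is (Mhigh − Mlow)/h and the fold change is (Mhigh − f)/(Mlow − f).

I'll bootstrap whole volunteers, refitting each time, and see whether corrected rates from left-out people land on the equality line. She'll get both raw and adjusted answers. The evidence behind this is narrow, so her electrodes need their own coefficients, and I'll warn her that those may not hold exactly in passive blocks.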